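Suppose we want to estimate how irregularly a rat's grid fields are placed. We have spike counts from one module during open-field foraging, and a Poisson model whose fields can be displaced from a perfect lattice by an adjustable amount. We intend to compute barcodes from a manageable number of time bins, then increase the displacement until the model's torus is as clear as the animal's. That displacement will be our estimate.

Write cell i's expected count as λᵢ(t) = fᵢ(x(t))g(t), where f is spatial tuning and g is a shared oscillating gain. Poisson noise has standard deviation √λ, so the signal-to-noise ratio grows as √g.

When g swings widely, high population activity picks out its peaks, where patterns are reliable. Random bins include troughs and blur the torus. When g is constant, overlapping fields keep the expected total nearly flat. High totals then pick out noise, and random bins do better.

It follows that neither selection is neutral. A fit using random bins could add displacement merely to imitate the recording's troughs.

The comparison must therefore vary both selection and gain. Use the recording, the model with g = 1, and a control with g proportional to max(0, Σₖ cos(2πνₖt)), averaging one, where νₖ are the spike spectrum's peak frequencies. From each, take the 15,000 most active movement bins and 15,000 random ones. Compute all barcodes identically, repeat about 20 times, and report fits under both rules. Distrust an estimate that changes with the rule.

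This mechanism is likely but unproven, so check that the control follows the recording.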